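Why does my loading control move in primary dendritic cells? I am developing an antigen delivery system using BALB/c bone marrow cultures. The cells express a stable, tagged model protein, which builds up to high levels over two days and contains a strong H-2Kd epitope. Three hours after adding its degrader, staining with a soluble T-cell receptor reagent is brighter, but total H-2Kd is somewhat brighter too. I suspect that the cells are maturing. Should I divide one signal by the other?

The telling detail is the two days of accumulation before degradation. You are converting a large protein store into a burst of strong H-2Kd ligands. Because suitable peptides can limit class I export and stability, that burst may put additional H-2Kd on the surface. Dividing by the total would remove part of the response you want to measure.

Test your maturation idea directly. Give degrader or vehicle to expressing and antigen-free cultures, and stain for the complex, H-2Kd and an allotype that does not bind your epitope, such as H-2Dd once you have checked it. Include untagged antigen, whose abundance and presentation should not change. Follow antigen loss and staining from 30 minutes to a day, as presentation can fade once the store empties.

A rise restricted to H-2Kd in cells with degradable antigen favors peptide supply. A rise in antigen-free cultures indicates an independent drug effect. If both allotypes rise only in expressing cells, consider extra epitopes or effects of losing the protein.

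Subtract antigen-free staining from the complex signal, calculate 100 × (1 − untreated/treated) as the degrader-dependent percentage, and report totals separately. Evidence for rising totals is thin, so let these controls decide for your cells.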